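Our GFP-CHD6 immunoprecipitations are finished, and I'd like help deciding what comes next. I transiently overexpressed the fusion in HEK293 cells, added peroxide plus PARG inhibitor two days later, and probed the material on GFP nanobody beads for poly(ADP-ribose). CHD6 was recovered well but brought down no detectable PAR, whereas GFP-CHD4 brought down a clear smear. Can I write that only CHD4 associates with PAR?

Hold off, because the two proteins probably encountered very different amounts of PAR. Excess CHD6 strongly reduces its induction, probably by altering antioxidant defenses, while CHD4 leaves induction intact. Your PARG inhibitor protects only polymer that has already formed.

The decisive check is a total PAR blot. Give GFP-CHD6 and GFP-only cells 5 µM PARG inhibitor, with or without 1 mM peroxide, for one hour. Co-immunoprecipitation is a fair test only if induction survives. If it collapses, as I expect, reverse the experiment so that added PAR captures CHD6.

1. Transfect HEK293 cells separately with GFP-CHD6, GFP-CHD4 and GFP. They need no peroxide now.
2. Make extracts in cold 50 mM Tris pH 7.5, 150 mM NaCl, 0.2 mM EDTA, 1% NP-40 and 1 mM DTT containing protease, PARP and PARG inhibitors. Clarify after brief sonication.
3. Incubate streptavidin-agarose for 30 minutes at 4°C with 50 µL of either 10 µM biotin-PAR or free biotin in PBS. Ideally, load a third batch with biotinylated H3K9me3 peptide to show that your CHD6 can bind a known ligand.
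4. Quench the remaining sites for 15 minutes in 80 µM biotin and rinse twice.
5. Combine 5 µL of packed beads with 2 mg of extract and rotate at 4°C for two hours.
6. After up to five washes in lysis buffer, release the proteins with hot SDS sample buffer.
7. Run each construct's input beside its eluates and probe for GFP.

Look for CHD6 and CHD4 in the PAR eluates, with empty biotin-only lanes and no capture of GFP alone. Trust a CHD6 negative only when CHD4 works.

Follow up by laser micro-irradiation, where PAR-dependent recruitment should vanish under PARP inhibition and linger under PARG inhibition. Write "associates with" unless purified CHD6 also binds, since extracts contain possible bridging proteins.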